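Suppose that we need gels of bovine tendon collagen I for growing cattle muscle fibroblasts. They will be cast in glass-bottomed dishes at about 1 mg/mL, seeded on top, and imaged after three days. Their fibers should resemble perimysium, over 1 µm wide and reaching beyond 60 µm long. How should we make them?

The specification concerns a structure that builds itself. The size of such structures depends on their surroundings during assembly, so the right ingredient doesn't guarantee the right form. Collagen set in plain buffer will probably be too fine, leaving these cells without bundles.

Rat-tail collagen offers a lead. Crowded with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, it forms long, thick bundles that gelation at 4 °C doesn't match. Larger PEG at equal occupancy gives shorter, thinner fibers, possibly through viscosity, and uncrowded gels are finest.

Bovine collagen may differ, so run a pilot. Mix neutralized collagen at 2.25 mg/mL with an equal volume of 8 kDa PEG in PBS, bracketing a final 200 mg/mL PEG. Incubate for an hour at 37 °C and wash twice. Adopt the recipe only if confocal widths and lengths match those in Picrosirius red-stained perimysium.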